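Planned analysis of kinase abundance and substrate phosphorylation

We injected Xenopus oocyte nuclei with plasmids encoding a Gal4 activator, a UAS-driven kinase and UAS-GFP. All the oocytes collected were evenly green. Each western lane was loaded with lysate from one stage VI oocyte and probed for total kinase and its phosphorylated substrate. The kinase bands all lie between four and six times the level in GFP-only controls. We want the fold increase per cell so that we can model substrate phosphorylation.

We will use the blot ratios directly as per-cell values. A fold change can mislead when a lysate pools many cells, since a few strong accumulators among unchanged neighbours give the same band as a moderate rise in all. Even GFP would not exclude that, and we would need to stain for the kinase and count responders. Here, however, each lane contains a single cell. The kinase itself has already been measured cell by cell, and it rose in every oocyte, so no further staining or correction is needed.

1. Confirm with a dilution series that the bands fall within the linear range of detection.
2. Subtract local background and normalise each band to total protein in its lane.
3. Divide each oocyte's kinase signal by the mean of controls from the same frog on the same blot.
4. Enter each ratio into the model and compare the prediction with that oocyte's substrate phosphorylation.
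5. Report the individual values and their mean, treating frogs as the biological replicates when estimating uncertainty.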